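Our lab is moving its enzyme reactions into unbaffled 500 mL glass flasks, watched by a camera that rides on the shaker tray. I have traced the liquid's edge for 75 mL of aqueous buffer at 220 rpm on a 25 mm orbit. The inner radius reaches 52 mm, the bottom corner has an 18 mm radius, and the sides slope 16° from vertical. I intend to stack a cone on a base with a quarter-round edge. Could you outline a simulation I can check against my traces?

Change that construction before you mesh. A quarter-round edge finishes upright, so the cone sits on it at an angle that your glassware does not have. In a 250 mL model, such a kink can pull the crest and tail down by up to around 15 mm, despite a submillimetre wall offset. Your liquid crosses the same kind of joint. The procedure is unvalidated at 500 mL, however, so let your traces decide its accuracy.

1. Draw one smooth profile. With R = 52 mm, r = 18 mm and α = 16°, let the arc run for 90° + α = 106°. Begin the cone at height r(1 + sin α), which is 23.0 mm, and radius R − r(1 − cos α), which is 51.3 mm. Confirm that meshing preserves the smooth transition.

2. Set up volume-of-fluid flow with gravity and a horizontal acceleration that rotates with the shaker. Its magnitude is (2πn)²d₀/2, about 6.6 m/s², for n revolutions per second and orbit diameter d₀. Start with k-ω SST and 140 µm wall cells, since assuming laminar flow can badly underpredict power.

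3. Trace the height of the 0.5 liquid fraction against angle from the centrifugal force, at several offsets from 0.05 to 1 mm inside the wall. Discard nearly flat curves as film and keep the stable outline further in.

4. Overlay the advancing edge, peak and tail on your camera data one at a time. Some tail ambiguity is natural where it fades into film. A depressed tail with a shoulder near 23 mm implicates the joint, even when the liquid's overall position is right. Retuning wetting properties is unlikely to cure it.

5. Integrate viscous and turbulent dissipation and test the total against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Take d = 0.104 m, V = 7.5 × 10⁻⁵ m³ and Re = ρnd²/η, using your buffer's density ρ and viscosity η.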